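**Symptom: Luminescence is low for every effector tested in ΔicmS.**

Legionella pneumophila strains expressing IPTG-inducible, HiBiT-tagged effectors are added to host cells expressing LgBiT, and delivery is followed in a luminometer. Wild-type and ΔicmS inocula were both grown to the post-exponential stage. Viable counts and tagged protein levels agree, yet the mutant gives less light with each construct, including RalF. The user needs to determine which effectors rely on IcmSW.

**Likely cause:** The inocula were harvested too late. Without IcmS, the coupling protein DotL is destroyed by ClpAP as the culture enters stationary phase. Even adaptor-independent cargo such as RalF is then exported poorly. Because the wild type retains DotL, equal growth phase, counts and expression do not make the comparison fair, and neither does a change of detector.

**Remedy:** Use bacteria that are still growing. Their Dot/Icm system is already functional, and induction provides the tagged effector.

1. Follow both strains from early exponential into stationary phase, removing a sample every hour. Immunoblot equal cell amounts for DotL and relate its decline to your own density readings. If no antibody is available, find the period when RalF delivery is equal in the two strains.
2. Induce fresh cultures in early exponential phase for approximately 2.5 hours. Adjust IPTG to give detectable, similar amounts of tagged protein.
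3. Harvest in late exponential phase, before the mutant's DotL falls below the wild-type level. This is the decisive step, so bring induction forward if necessary.
4. Wash the bacteria and spin equal numbers onto the host cells. Include RalF, the dependent control SdeA and a secretion-deficient strain.
5. Read all wells at the same time after infection, within the linear range. Compute (mutant signal − background) / (wild-type signal − background), taking background from the secretion-deficient strain.

**Verification:** RalF should return to about one while SdeA stays well below it. Effectors that remain low under these conditions are likely to need the adaptors. If RalF is still reduced, harvest earlier, and test whether overproducing DotL relieves its defect.

**Limits:** There is no established correction factor for old readings, although assaying RalF at both phases will indicate the bias. The induction period has not been shown to be optimal. This remedy may not suit native promoters, since many effectors appear only near stationary phase.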